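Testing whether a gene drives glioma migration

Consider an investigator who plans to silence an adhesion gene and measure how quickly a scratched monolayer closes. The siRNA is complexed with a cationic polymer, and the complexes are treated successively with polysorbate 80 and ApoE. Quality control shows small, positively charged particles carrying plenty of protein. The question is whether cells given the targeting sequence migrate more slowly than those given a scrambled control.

Unchanged migration says nothing about the gene unless silencing occurred. Although polysorbate anchors ApoE to solid particles, it can keep polyplexes from delivering siRNA while every physical check passes. The investigator should therefore omit it and incubate the formed complexes with ApoE alone, initially at 12.5 µg/mL for an hour at room temperature. This tends to improve uptake marginally for polyethyleneimine and more for hydrophobic polymers. Because support for that pattern is limited, internalization and target depletion must be verified against uncoated complexes and free siRNA before any scratch is interpreted.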